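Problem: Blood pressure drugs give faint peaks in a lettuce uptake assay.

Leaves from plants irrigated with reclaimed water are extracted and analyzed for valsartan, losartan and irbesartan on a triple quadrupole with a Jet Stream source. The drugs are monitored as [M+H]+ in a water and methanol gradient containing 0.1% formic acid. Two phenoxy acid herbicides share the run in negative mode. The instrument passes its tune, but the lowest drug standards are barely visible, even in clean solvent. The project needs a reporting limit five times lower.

Most analysts first extract more leaf or evaporate to a smaller volume. This concentrates the plant matrix too, and it overlooks a potentially larger loss. Although formic acid seems natural for protonated ions, it can forfeit about 90% of the attainable sartan signal on this source. Replacing it with 1 mM ammonium fluoride can raise the response of most sartans roughly tenfold.

1. Prepare mobile phase with 1 mM ammonium fluoride in place of the acid. Check column compatibility, follow the safety data sheet, and keep fluoride solutions and waste apart from acids.
2. Make a mixed standard at 5–10 ng/mL for 2 µL injections. It must stay linear after a gain of tenfold or more, because saturation hides the improvement.
3. Inject replicates with each additive, testing both polarities and flushing thoroughly at the changeover. Widen the acquisition windows, since retention moves with pH.
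4. For each compound, divide the mean area with fluoride by the mean area with formic acid. The tenfold estimate rests on one laboratory and one source design, and some sartans may gain less.
5. Let the strongly affected compounds decide. Expect the herbicides to shift by only a few tens of percent, so they can stay in the same run in negative mode.
6. Dilute the standard until each weaker transition has a signal-to-noise ratio of 10, and check that this concentration supports the new reporting limit.
7. Check lettuce extracts separately. The matrix effect is 100 × (spiked extract area − unspiked extract area) / solvent standard area, with a target of 80–120%.
8. If suppression is heavy, try loading at neutral pH onto a mixed-mode weak anion exchanger, washing with methanol, and eluting with ammoniated methanol. This is a wastewater cleanup, so verify recovery from lettuce. Keep labeled surrogates, because suppression can persist afterward.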